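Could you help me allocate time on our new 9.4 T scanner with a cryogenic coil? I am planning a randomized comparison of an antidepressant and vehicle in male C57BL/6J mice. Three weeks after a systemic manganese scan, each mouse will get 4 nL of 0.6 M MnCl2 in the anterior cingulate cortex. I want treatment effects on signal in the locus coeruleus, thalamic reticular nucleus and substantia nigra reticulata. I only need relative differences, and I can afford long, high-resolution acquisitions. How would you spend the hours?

Most people would put the hours into one excellent scan at 24 h. That suits the nigra, which is brighter then than at 6 h. Your other two targets enhance by 6 h and fade by 24 h after this injection. A better coil cannot record what has already faded, and a vehicle control does not rescue the comparison, because an early treatment difference could vanish overnight.

Here is how I would use the time.

1. Give every mouse four sessions, before injection and at 30 min, 6 h and 24 h. Shorten the acquisitions if that is what pays for the 6 h slot, and stagger surgeries to keep the intervals equal. This is a practical schedule, though it has not been shown to beat other spacings.
2. Register the images and normalize their intensity. Take the mean of a 0.3 mm cube in each target, left and right, and divide by that cube's 30 min mean.
3. Compare drug with vehicle at both delayed times, and compare 6 h with 24 h within each arm. The drug's effect on timing is unknown, so do this for the nigra too. You will learn which way signal moves, but not when it peaks.
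4. Analyze enhanced volume as a separate outcome, since it can stay constant in a region that is dimming.
5. Examine the fourth ventricle. The fading might reflect a dwindling supply from the injection site, but early locus coeruleus signal could also be manganese that leaks into cerebrospinal fluid and washes out. Neither account is established. In unsmoothed images from each session, compare the nucleus, the ventricle and lining without known input with their pre-injection levels. Place the fluid and lining samples clear of the nucleus, and measure scatter in a distant non-target region.

A rise beyond scatter in the nucleus alone argues against leakage but leaves the fading unexplained. If fluid or lining rises as well, report the route as unresolved. In either case, present treatment effects at both 6 h and 24 h.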